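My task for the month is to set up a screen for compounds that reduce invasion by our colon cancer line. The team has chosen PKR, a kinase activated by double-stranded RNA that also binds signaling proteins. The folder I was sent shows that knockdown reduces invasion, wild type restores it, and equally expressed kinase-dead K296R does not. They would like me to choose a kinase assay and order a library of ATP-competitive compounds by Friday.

This screen makes sense if invasion needs phosphorylation by PKR, and that premise rests on one failing mutant. K296R might also change the protein's shape or partners without changing its abundance. If so, I could find excellent inhibitors that leave invasion untouched.

Before ordering, I want PKR disabled from a different domain. I will choose a single RNA-contact substitution that blocks activation, avoiding larger changes that might unfold the region. I will also make a fragment that keeps both RNA-binding motifs and lacks the kinase domain. These go into cells depleted through the untranslated region, at levels matching wild type and K296R. For each, I will compare invasion with eIF2α phosphorylation after poly(I:C).

If a variant is inactive yet restores invasion, that outweighs the K296R failure. I would check for residual activity, confirm in knockout cells, and propose degrading PKR or blocking an interaction instead. If they all fail, the kinase screen is a better bet, though still unproven. I will tell the team that the order should wait for this answer.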